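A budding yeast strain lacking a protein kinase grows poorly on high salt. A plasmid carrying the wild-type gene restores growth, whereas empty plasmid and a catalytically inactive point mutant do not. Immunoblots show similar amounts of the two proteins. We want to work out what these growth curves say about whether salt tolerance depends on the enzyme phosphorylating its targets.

The natural first move is to attribute the growth difference to catalysis. Consider how that difference arises.

1. Growth can depend on protein amount, catalysis and conformation-dependent functions such as partner binding. The blot controls only amount.

2. Active-site substitutions can weaken ATP binding, which may change conformation. Since Kd = [free kinase][ATP]/[bound kinase], occupancy is [ATP]/([ATP] + Kd), neglecting ADP.

3. Take an illustrative Kd of 5 µM and 2 mM ATP. Binding that is 100-fold weaker leaves 80% occupancy, while 1,000-fold weaker leaves 29%.

4. Equally inactive proteins can therefore occupy different states. PKCα D463H loses about 100-fold in affinity and mimics or exaggerates wild type. D463N, though also primed, loses over 1,000-fold and diverges.

It follows that you need at least two inactive substitutions with titrated ATP affinities, grown beside wild type and empty plasmid at matched expression. Any rescue makes catalysis dispensable in that strain. Uniform failure supports a requirement if one mutant is regulated normally.

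Occupancy remains an unproven explanation and reports are mixed, so check each mutant's turnover and localization in your yeast.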